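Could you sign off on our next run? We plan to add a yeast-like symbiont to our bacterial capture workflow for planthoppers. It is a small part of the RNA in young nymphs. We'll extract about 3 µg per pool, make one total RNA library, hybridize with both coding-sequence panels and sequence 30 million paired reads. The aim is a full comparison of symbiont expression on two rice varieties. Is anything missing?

What catches my eye is that the workflow gains a new kind of target while its only cleanup step stays the same. Leaving an abundant molecule off the list of things to collect doesn't ensure that it is left out of the product. How much gets through has to be learned for each target.

In your libraries that molecule is rRNA, and the newcomer is a eukaryote. If rRNA takes most of the yeast's reads, its strongly expressed genes may look fine while the weak ones drop out, and your comparison will be much less complete than it appears.

Coding baits are not always a substitute for poly(A) selection. Material that gives around 90% coding reads for a bacterium can give only 20-30% for a nematode, with plenty of multimapping rRNA, and scarcity makes it worse. Selection beforehand lifts that to around 50%. We don't know the reason, and not every lab sees it, so I can only suspect it for your yeast.

Hold the full run. Split the RNA from your lowest-burden pool, and capture from both total and poly(A)-selected libraries. Map to the insect and both symbionts at once, keep the multimappers, and compare yeast coding counts per million reads sequenced. If selection clearly wins, use it for the yeast throughout, and keep total RNA for the bacterium.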